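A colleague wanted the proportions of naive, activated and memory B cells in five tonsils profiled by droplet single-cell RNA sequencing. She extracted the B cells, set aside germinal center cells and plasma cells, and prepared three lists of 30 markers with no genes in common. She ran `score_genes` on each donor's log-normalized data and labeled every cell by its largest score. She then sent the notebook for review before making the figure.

The labels should be recomputed with Adjusted Neighborhood Scoring. `score_genes` takes controls from broad expression bins that match abundant markers poorly. Every list is shifted by a different amount, and among such similar cells, that shift can decide the winner. Keeping the lists disjoint does not prevent it.

Combine all five donors so that they share controls, and order the genes by mean expression. Drop any markers in the top 50. For each list, take its genes out of the ordering and slide a 100-gene window along the rest. A marker's controls are the window with the average nearest its own mean. Within each cell, subtract the control average from each marker, average these differences, and choose the list with the largest result.

Before plotting proportions, confirm that each score averages about zero over the pool and that no list wins in every independently identified group. Because the scores are relative to these cells, an "activated" label alone does not establish that activated cells are present.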